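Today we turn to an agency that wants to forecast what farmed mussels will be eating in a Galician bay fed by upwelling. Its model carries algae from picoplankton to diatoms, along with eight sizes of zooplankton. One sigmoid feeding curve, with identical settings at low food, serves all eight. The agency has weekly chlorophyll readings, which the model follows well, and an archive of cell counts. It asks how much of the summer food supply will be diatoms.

Notice that all eight grazers ease off at the same food level. That shelter can make picoplankton dominant and diatoms scarcest, even under upwelling, and chlorophyll won't warn you.

Instead, let bigger animals need more food before they start eating. For a grazer of V cubic micrometers, subtract 0.012·V^0.27 mmol C/m³ from its summed, preference-weighted prey, and calculate feeding from any positive remainder. Diatoms gain room to build up while picoplankton keep getting eaten. Support for this rule is still narrow, so test it against those archived counts.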